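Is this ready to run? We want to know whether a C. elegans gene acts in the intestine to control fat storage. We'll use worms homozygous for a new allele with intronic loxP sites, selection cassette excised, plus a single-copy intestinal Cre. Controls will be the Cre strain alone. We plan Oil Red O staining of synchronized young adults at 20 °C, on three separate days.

Your control leaves out the whole modification, when you mean to test only what happens once it's triggered. Simply installing something can move a readout, and the shift then looks specific. Live yeast on cultured gut cells raise the layer's electrical resistance, possibly through their own bulk, and so appear to tighten junctions that may really be opening.

In your worms, the installed material is loxP sequence in both gene copies, in neurons and muscle as much as in gut. Should it impair the gene, altered feeding alone might change fat stores, and you'd report an intestinal function that isn't there.

I don't know that your allele does this. In mice, though, floxing can almost abolish function without Cre, despite intronic sites, an excised cassette and no significant qPCR difference. So before running, add the homozygous floxed strain without Cre, and wild type. Stain all four together each day, and compare the gene's protein in the two added strains. Call only the change beyond the Cre-free floxed worms intestinal.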